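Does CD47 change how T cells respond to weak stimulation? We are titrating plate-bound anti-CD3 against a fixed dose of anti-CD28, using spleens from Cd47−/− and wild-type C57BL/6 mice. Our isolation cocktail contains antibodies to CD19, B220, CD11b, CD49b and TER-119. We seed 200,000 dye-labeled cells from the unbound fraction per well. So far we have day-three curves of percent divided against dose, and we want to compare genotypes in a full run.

This cocktail depends on CD49b, CD11b and B220 to catch NK cells. Immature NK cells can lack all three, and they are more plentiful without CD47. Two consequences follow.

First, plating N cells with a CD3+ fraction p delivers N × p T cells. The required input is therefore N = 200,000/p, or 250,000 cells if p were 0.80. Obtain p for every preparation of either genotype by staining CD3, CD4, CD8 and NK1.1 before dye labeling. Also record CD3−CD4−CD8− NK1.1+ cells as a share of live singlets.

Second, the NK cells remain after that correction and divide, knockout ones more so. Among H harvested cells with contaminant fraction f, there are H(1 − f)T divided T cells and HfC divided contaminants, where T and C are their respective divided fractions. Summing and dividing by H gives your plotted value, (1 − f)T + fC.

To recover T, repeat the stain at every dose and measure dilution in NK1.1-negative CD4+ and CD8+ gates, since stimulated cells lose surface CD3. How far the curves will move is uncertain, so overlay both versions. Confirm any remaining genotype gap with sorted T cells, because gating cannot undo the influence of neighbors.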